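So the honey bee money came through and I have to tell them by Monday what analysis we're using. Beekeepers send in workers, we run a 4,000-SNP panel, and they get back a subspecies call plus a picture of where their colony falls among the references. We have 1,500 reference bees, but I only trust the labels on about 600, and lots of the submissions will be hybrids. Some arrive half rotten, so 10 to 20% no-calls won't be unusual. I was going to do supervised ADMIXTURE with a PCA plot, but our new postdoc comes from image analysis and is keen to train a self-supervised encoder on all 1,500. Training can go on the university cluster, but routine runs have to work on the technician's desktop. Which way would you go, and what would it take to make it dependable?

Tell them supervised ADMIXTURE with a PCA plot. Hybrids call for ancestry proportions, which ADMIXTURE estimates directly, and it tolerates missing calls and runs on a desktop. An encoder would run there too, but its output would need separate calibration to mean ancestry.

Check the 600 trusted bees with an unsupervised run, removing clear hybrids, keeping one per colony and roughly balancing the groups. Merge subspecies the panel can't separate. Then freeze the allele frequencies and run submissions in projection mode (-P). Fix the PCA axes too, using smartpca with lsqproject, because mean imputation drags poor samples towards the centre, where they look like hybrids.

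Validate on held-out colonies and simulated F1s and backcrosses, with 10, 20 and 30% of calls removed. Also genotype some bees both fresh and deliberately rotted, since decay causes wrong calls as well as missing ones. Set your thresholds from those results, starting at 90% ancestry for a subspecies call and resampling above 20 to 25% no-calls. Include a control in each batch, and test several workers per colony because they have different fathers.

The postdoc can try the encoder as a side project, excluding the test colonies. If it's contrastive, make the training pairs mainly by random one-allele changes, well above real error rates, and add masking to cover the no-calls, since masking alone tends to place new samples less well. Adopt it for the picture if it places degraded bees more reliably than projected PCA.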